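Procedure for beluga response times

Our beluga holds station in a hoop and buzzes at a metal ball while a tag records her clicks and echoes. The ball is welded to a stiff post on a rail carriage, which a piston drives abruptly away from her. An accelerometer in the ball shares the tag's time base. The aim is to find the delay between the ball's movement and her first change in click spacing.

An accelerometer can register motion that barely changes an echo. When a slack line first tightens and rotates a ball, timing must therefore come from the reversal in echo range. Our ball is welded to its carriage, so it recedes as soon as it accelerates.

1. Take accelerometer onset as time zero, because it marks the real departure.
2. Calculate the share of lengthening click intervals in 50 ms bins, since single intervals are noisy.
3. Report the first bin after zero that exceeds chance from shuffled trials, because spacing also drifts unprompted.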